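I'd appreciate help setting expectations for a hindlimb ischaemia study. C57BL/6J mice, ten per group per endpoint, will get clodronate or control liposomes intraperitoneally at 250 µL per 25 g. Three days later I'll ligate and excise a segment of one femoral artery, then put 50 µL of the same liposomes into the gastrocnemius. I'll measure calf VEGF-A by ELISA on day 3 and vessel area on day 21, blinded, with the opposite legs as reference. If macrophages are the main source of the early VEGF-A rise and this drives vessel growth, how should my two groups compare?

Your intraperitoneal dose should reduce macrophages and their monocyte supply, while the local dose targets phagocytes in the calf. One concern is that blood monocytes recover within days and could repopulate the muscle. To erase the early difference, they would need to restore nearly normal macrophage numbers by day 3 despite that second dose. Partial depletion is more likely, and macrophage staining in day 3 muscle would show its extent. Later recovery could narrow the vessel difference by day 21.

Loss of other leukocytes could also be mistaken for a macrophage effect. However, T cells take up very little liposomal clodronate, and neutrophils are generally not depleted, although their function can be dampened. That would have to remove a major VEGF-A source to explain your result, which is unlikely if macrophages dominate as you propose.

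If your hypothesis holds, controls should show a clear day 3 rise in VEGF-A over the opposite leg, and clodronate mice a much smaller one. At day 21, clodronate mice should have lower vessel area relative to the opposite leg, with the unoperated legs similar between groups. Expect blunting rather than abolition, since hypoxic muscle also makes VEGF-A. This pattern would support your model, although macrophages also promote vessel growth through other factors.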